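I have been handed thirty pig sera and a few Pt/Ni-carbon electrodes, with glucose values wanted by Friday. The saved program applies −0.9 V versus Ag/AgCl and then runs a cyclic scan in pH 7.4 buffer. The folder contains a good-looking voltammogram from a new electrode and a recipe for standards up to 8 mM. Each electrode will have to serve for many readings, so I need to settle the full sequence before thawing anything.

My main concern is what happens between scans, since lost activity would make the later pigs read low. I would normally clean platinum oxidatively, but here it mostly makes hydroxide. NiOOH oxidizes the glucose, and the gluconate that follows probably sticks to oxidized nickel. Even 0 to +0.2 V makes reuse worse, so I want a mildly negative hold. The existing −0.9 V pulse will not do that job and may react the residue further. The gentle step must precede the next pulse.

My cycle, without stirring, will be as follows.

1. I apply −0.9 V for 20 s.
2. I immediately scan from 0 to +0.8 V and back, initially at 50 mV/s.
3. I hold at −0.2 V for 60 s in that same solution.
4. I change the solution.

Each electrode first gets five cycles in fresh buffer. I should see the background fall and the nickel peaks sharpen.

The hold has only narrow evidence behind it, so I will repeat the 8 mM standard on separate electrodes with no hold and with holds at −0.1, −0.2 and −0.3 V. I will keep whichever drifts least, watching both raw currents because a ratio could look steady while sites disappear.

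Next I will calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose uses up NiOOH, so the return peak keeps shrinking after the forward peak levels off. That should extend linearity to a few millimolar, at the cost of a severalfold higher detection limit. I must find my own limits and see whether the top standards need a separate line.

I will mix one part serum with four parts buffer and multiply the results by five. Neat serum can read severalfold low, and a harder pulse will not rescue it. Before running the whole batch, I will confirm that blanks return to baseline and that spiked serum gives back the added glucose.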